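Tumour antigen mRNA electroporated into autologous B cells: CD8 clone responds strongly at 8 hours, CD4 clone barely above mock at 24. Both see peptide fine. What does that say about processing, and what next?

Most likely the antigen is translated and reaches class I through the proteasome, but has poor access to the class II compartment, as is common for cytosolic and nuclear proteins. Peptide bypasses processing, so endosomal destruction of the epitope or simply too little antigen also remain possible.

Next I'd electroporate a version with a signal peptide and a LAMP-1 or DC-LAMP targeting tail alongside the native construct. Test both clones at 8, 24 and 48 hours, since class II presentation can lag. Include peptide-pulsed electroporated cells to check they still present well.

Rescue by targeting points to access as the limitation. If it fails despite good expression, feed whole protein to B cells and HLA-matched dendritic cells. Recognition of dendritic cells alone suggests B cell uptake or processing is limiting.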